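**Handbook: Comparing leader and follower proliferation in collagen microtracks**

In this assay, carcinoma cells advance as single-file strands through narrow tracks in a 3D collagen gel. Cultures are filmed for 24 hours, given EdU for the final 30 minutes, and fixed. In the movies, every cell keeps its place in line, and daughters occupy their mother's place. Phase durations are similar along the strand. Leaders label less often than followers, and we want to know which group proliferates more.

The cells never exchange places. EdU misplaces divisions when followers replicate and then overtake during G2, an effect that labs see inconsistently and that should be checked in tracks. Our movies exclude it, so use the standard analysis.

1. Calculate EdU-positive nuclei over total nuclei for each group, because followers outnumber leaders.
2. Compare these fractions across independent gels, because strands within a gel share conditions.
3. Report lower leader labeling as lower proliferation, because phase lengths are comparable and cells divide in the role in which they replicated.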